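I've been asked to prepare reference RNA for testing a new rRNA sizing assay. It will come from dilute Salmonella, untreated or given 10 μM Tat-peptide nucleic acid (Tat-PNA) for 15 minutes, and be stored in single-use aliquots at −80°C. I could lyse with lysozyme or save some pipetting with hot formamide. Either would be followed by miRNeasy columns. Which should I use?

Repeated thawing is the standard worry for reference stocks, but single-use aliquots dispose of it. I notice instead that I'm calling two methods interchangeable on the strength of ordinary cells. Once a compound has been added, one method may distort what the other preserves.

That applies to this treatment. Hot formamide leaves 23S and 16S from Tat-PNA-treated cells running well away from their proper positions, and the column won't rescue them. Lysozyme leaves them normal. I have no established explanation, but I'd be building a sizing error into the reference, and we might blame the new assay for it.

I'll use lysozyme, then, at 0.5 mg/mL in TE, pH 8.0, for 5 minutes at room temperature, followed by 3.5 volumes of RLT and ethanol to 60%. Rehearsing with free Tat or another carrier's conjugate would be a false economy, since those can miss the shift. Before aliquoting, I'll run 80 ng from cells given the actual conjugate beside untreated RNA on 6% polyacrylamide with 7 M urea, and require the bands to align.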